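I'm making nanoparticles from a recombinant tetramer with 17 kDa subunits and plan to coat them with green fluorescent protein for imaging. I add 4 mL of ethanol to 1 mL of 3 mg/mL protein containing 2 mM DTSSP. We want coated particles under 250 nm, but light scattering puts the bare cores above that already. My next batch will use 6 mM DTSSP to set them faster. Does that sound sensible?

Go to zero instead. Raising DTSSP during desolvation is likely to give you bigger cores. Form them with ethanol alone, spin them down, and sonicate them into 1 mL of PBS containing 3 mg/mL of your fluorescent protein. Then fix core and coat together with 5 mM DTSSP for one hour at 4 °C, quench with Tris, and wash. A little over 200 nm is plausible, though unproven for your tetramer, so run your 2 mM recipe alongside. Assay recovered protein too, since unfixed cores can redissolve.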